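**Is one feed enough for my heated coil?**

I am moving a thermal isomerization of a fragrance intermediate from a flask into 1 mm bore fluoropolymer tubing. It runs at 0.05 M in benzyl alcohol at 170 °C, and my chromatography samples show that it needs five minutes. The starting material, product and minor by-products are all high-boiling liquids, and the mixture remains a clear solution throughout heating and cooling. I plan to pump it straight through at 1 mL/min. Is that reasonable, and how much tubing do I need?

**Best answer**

Pump it through as a single liquid, just as you planned. The heated length is L = Qt/(πr²), where Q is flow, t is reaction time and r is inner radius. Five minutes at 1 mL/min requires 5 mL. Your tubing holds 0.785 mL per metre, so immerse about 6.4 m, plus a little for warming up. Add a cooling section, collect in a vented bottle in the hood, and check conversion once a few coil volumes have passed.

A lone feed causes trouble when a hot organic mixture forms solids, as in ceria nanoparticle synthesis, where the channel clogs. There it helps to feed water alongside and allow it to boil, since the steam seems to keep the reacting droplets moving.

Your mixture stays fully dissolved, hot or cold, so there is no deposit to clear. Boiling water would only add a separation and spoil your control of the five minutes. With everything liquid, the ordinary volume-over-flow calculation is a sound basis for the design.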